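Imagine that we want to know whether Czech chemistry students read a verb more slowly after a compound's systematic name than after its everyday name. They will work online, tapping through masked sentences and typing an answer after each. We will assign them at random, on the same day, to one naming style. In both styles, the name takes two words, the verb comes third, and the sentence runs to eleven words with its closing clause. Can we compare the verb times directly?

Yes, we can. You would have reason to stop if one group had short sentences and the other had lengthened ones. In online Czech word-by-word reading with typed answers, the group with longer sentences spends about a quarter less time on the very same words.

But count ours. Everyone gets eleven words, the verb stays third, and both groups are randomized on one day. Neither length nor testing period separates them. So fit your usual mixed model to the log verb times, with participant and item effects, and report the effect of naming style.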